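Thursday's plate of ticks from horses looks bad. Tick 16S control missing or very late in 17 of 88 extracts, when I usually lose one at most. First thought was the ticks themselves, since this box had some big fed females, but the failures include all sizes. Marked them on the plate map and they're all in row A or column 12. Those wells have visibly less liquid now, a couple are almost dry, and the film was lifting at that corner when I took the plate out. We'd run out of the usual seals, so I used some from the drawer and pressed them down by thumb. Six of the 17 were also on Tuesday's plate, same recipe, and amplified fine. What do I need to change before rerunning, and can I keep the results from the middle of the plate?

Change the seal. Dry edge wells under lifting film mean evaporation, and Tuesday's six successes argue against the ticks.

1. Use your usual seals or another optical qPCR film, pressed down with an applicator, especially along the edges. Spin the plate before running.
2. Rerun everything from row A and column 12, including wells that passed, plus any others that lost volume. Keep the recipe unchanged.
3. If properly sealed wells still dry out, check the heated lid. If an extract fails at full volume, try it diluted 1:10.

You can keep the middle results provided volumes and 16S Cq values are normal and your positive and negative controls worked in intact wells. Bag the old plate and wipe the block, since amplicon may have escaped.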